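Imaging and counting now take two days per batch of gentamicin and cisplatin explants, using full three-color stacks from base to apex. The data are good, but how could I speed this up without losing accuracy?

I'd stop taking full stacks of the whole cochlea. Take one quick 10x overview to measure length, then image 200 µm segments at fixed positions, such as 25, 50 and 75% from the apex. Add a position or two where damage changes steeply, particularly for gentamicin.

- Trim the acquisition. A 20x objective with NA around 0.75, steps of 1.5 to 2 µm through the hair cell layer only, and minimal averaging is usually enough for counting.
- Collect only the channels you score, and save three-color stacks for figures. Phalloidin bundle counts can suffice for gentamicin. For cisplatin, keep myosin 7a and image through the cell bodies, counting only bundles with a body, since in neonatal explants it can leave bundles behind that inflate survival. Use that rule for both drugs if comparing them directly.
- Mount several explants per slide, store the positions and let the stage run unattended.
- Automate the first count with Cellpose or the Hair Cell Analysis Toolbox, then correct it blind. Check heavily damaged regions especially, where debris gets counted as cells, and keep the stacks because projections can merge neighbors.

Your existing data let you validate this without new experiments. Subsample ten to twelve explants covering both drugs and mild to severe damage, and compare against the full counts, including any switch to bundles alone. I'd accept agreement within about five percentage points, provided there is no bias by treatment.

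If loss is too patchy for sampling, keep the full length at lower resolution and rely on automated counting. Either way, keep the number of explants the same, since that matters more for precision than extra fields.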